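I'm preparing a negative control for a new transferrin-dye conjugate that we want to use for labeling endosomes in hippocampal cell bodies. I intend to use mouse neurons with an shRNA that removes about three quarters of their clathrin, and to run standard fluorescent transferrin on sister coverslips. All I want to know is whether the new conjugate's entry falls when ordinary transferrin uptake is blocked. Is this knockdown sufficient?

Yes, it should be. Greater depth matters when blocked transferrin uptake is used to argue that synaptic vesicle retrieval needs no clathrin. At room temperature, retrieval in these cells largely withstands your level of loss and falters near 90%, though labs report differing results and you would need to test that locally. Your comparison concerns only somatic transferrin entry, which you measure directly. Pulse both probes identically, wash off surface label, and compare each with its scrambled-shRNA control. If both signals fall similarly, accept the knockdown as your negative control.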